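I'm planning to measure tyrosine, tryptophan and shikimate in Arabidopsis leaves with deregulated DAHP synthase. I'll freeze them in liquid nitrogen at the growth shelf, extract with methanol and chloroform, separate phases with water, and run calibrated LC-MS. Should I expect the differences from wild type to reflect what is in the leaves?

Metabolism after harvest is the usual fear, but freezing on the spot deals with that.

Your plan does expose a backlog of unstable intermediates to unbuffered solvent, where they can become other metabolites and swell those readings. In such plants, arogenate turns into phenylalanine and can inflate it sixfold, which is why phenylalanine measurements need pH 10 extraction and chromatographic separation of the pair.

That error requires your analyte to be consumed or produced by the reaction, and none of your three is. Arogenate is also a precursor of tyrosine, but that conversion takes an oxidising enzyme, and mild acid doesn't accomplish it.

So yes, expect representative differences. Water extraction suits all three compounds. Process both genotypes together, quantify against your standards, and normalise to fresh weight as usual.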